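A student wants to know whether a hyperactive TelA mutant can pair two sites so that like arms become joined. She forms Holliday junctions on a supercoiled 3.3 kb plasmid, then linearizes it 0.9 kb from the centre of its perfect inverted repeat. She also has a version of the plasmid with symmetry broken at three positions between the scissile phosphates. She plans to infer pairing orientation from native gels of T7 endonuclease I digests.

Question 1. Which bands would answer her question, and which will probably dominate?

Answer. With arms a = 0.9 kb and b = 2.4 kb, cleavage of two opposing strands could give a + b = 3.3 kb, 2a = 1.8 kb and 2b = 4.8 kb. The last two reveal joining of like arms. However, she should expect mainly 2.4 kb and a fainter 0.9 kb band. Even a gentle digest tends to reduce these junctions to separate arms, as though every strand had been cut. Both orientations release the same arms, so missing 1.8 and 4.8 kb bands cannot show that like arms never join.

Question 2. Will switching to her second plasmid make orientation readable?

Answer. It might, but she cannot count on it. A site with three asymmetric positions can give clear two-arm products or mainly single arms. The reason is unknown, although the mutant or digest conditions may matter. One asymmetric position makes essentially no difference. She should make junctions from both plasmids with her own mutant and digest them under identical conditions.

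Question 3. How should she reach a defensible conclusion?

Answer. First, she should purify each slow species separately, removing the substrate that masks the 3.3 kb product. Second, she should run each without nuclease, since ordinary telomere resolution also gives 0.9 and 2.4 kb pieces. Third, she should digest unreacted linear DNA to rule out cleavage of the site alone. Finally, she should lower the nuclease dose and sample over time, bearing in mind that 3 units for 10 minutes at 30 °C can already give mostly single arms.

This may expose two-arm products, but success is uncertain because the evidence is qualitative and the role of overdigestion is unsettled. Nuclease-dependent bands at 1.8 and 4.8 kb would support like-arm joining. If only single arms appear, she should report a probable junction of undetermined orientation.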